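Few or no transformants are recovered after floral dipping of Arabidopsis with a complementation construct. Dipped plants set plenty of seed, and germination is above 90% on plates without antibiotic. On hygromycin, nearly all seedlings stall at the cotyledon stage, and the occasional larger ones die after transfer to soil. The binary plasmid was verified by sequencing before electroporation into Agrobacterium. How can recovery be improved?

Fix the selection first, since hygromycin can stunt true transformants and larger seedlings may be escapes.

- Test 15 to 25 mg/L on wild type and a known resistant line. After stratification, give six hours of light, two days of darkness and a day of light, then pick seedlings with long hypocotyls. Let them root without antibiotic, confirm by PCR and transplant under a dome.
- If the resistant control thrives, suspect poor transformation. Confirm the plant marker and the plasmid's presence in Agrobacterium, then dip young buds at OD600 0.8 in 5% sucrose with 0.02 to 0.05% Silwet L-77. Cover overnight and repeat a week later.
- Dip an empty vector alongside. If only that works, suspect construct toxicity and use a native or inducible promoter.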